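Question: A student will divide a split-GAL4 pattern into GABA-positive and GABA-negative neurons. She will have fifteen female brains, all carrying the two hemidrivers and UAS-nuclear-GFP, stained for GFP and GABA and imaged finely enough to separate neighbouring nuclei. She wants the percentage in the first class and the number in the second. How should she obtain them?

Model answer: Merging crowded cells is a common worry, but these images resolve individual nuclei. The task involves comparing a part with a whole, which fails if the method for finding the part admits cells that the whole excludes. Transmitter flip-out intersections can apparently do this, for unknown reasons, inflating fractions and shrinking remainders.

That error needs a separately labelled population standing in for the subset. Here there is no intersection genotype or second genetic reporter. GFP alone defines the population, and the antibody only classifies its members.

Ordinary arithmetic therefore applies. In each brain she should count GFP neurons, score those same neurons for GABA, divide for the percentage and subtract for the remainder, then report means and spreads across the fifteen animals.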